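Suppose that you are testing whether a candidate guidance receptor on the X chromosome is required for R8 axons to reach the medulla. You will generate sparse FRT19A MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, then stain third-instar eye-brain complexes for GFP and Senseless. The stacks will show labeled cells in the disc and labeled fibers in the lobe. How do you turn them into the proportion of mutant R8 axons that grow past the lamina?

Let C be the number of clonal projections passing the lamina. Bolwig's nerve also passes it and is GFP-positive despite Gal80, so a lobe displays C + 1. Even if every mutant R8 stalled, you would see an apparent success.

The extra term is separable because the nerve traverses the disc and stalk without arising from any disc cell. Locate it by that route, disregard it, and keep the specimen. Let N be the axons traceable to GFP-positive, Senseless-positive disc cell bodies, and M those among them that pass the lamina. Compare M/N between mutant and identically scored wild-type clones.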